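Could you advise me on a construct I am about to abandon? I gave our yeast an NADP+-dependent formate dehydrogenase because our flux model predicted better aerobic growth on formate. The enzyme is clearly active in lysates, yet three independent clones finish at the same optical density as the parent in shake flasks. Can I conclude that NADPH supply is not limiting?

Final density reflects benefit minus cost. Formate inhibits respiration, and extra NADPH may raise reactive oxygen species (ROS) enough to cancel the enzyme's benefit. Before abandoning it, grow both strains, three clones each, with 10 mg/L butylated hydroxytoluene or matched solvent. Divide the treated engineered-to-parent biomass ratio by the untreated ratio. A hidden benefit requires a result convincingly above one, with the treated engineered strain also beating the treated parent. Equal improvement means only general stress relief. Results differ between labs, so check that your construct raises ROS and treatment lowers them.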